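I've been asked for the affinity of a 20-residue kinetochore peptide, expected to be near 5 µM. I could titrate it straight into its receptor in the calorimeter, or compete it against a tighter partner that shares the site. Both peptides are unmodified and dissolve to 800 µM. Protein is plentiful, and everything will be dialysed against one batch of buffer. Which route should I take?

Heats from mismatched buffers are the usual worry, but the shared dialysis deals with those.

A weak peptide with a tighter rival reminds me of polarization assays, where the molecule watched is an altered copy of the one that matters. Attachments can change interactions, as when a fluorescent tag on the yeast wall enzyme Bgs1 partly hides a mutant's division defect. A dye can even make a soluble peptide insoluble, which is one reason to label a tighter partner and leave the peptide of interest as its unlabelled competitor.

But all that requires an attachment, and I have none, since the calorimeter reads heat. Nor is this affinity too weak to measure directly. I'll put 50 µM receptor in the cell and 500 µM peptide in the syringe, subtract the dilution heats, and fit the direct titration.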